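Weak output from yeast's ADH2 promoter after glucose runs out might suggest that ethanol cannot activate it. In fact it is strong in cells grown on ethanol throughout. Cells that have exhausted their glucose are in a different state, possibly with limited protein synthesis.

Cereal leaves can mislead too. Their fluorescence after freezing predicts hardiness poorly in early winter and better after weeks of frost, perhaps through membrane conditioning. Each assay reports on the material's history as well as its genes.

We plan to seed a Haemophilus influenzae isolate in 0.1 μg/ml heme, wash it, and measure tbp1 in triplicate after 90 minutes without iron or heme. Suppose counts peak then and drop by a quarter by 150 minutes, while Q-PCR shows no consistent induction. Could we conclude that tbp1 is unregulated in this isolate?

This inference assigns a negative result to genotype after only one kind of preparation. Prior conditions persist into a test and can mask a real capacity. Seed heme here matches the yeast's earlier diet and the leaves' weather, so a normally regulated gene could be declared unresponsive.

The result would be inconclusive. In heme-sensitive strains, RNA can be too irregular for Q-PCR by the time counts peak, probably because reserves fail before viability does. That mild late drop therefore undermines the 90-minute sample. Repeat with seeds at 0.1 and about 2 μg/ml side by side. Judge tbp1 only in cultures that maintain their counts to 150 minutes and give reproducible total RNA and transcript yields.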